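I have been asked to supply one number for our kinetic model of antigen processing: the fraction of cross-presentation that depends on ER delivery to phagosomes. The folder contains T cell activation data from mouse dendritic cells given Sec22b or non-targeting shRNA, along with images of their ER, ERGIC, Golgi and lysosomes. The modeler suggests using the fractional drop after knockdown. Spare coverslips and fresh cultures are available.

Nothing in this panel marks storage endosomes. Sec22b shRNA can nearly abolish them while ER and lysosomes look healthy. They carry insulin-regulated aminopeptidase (IRAP), whose loss alone speeds phagosome maturation and impairs cross-presentation. The suggested number could therefore overstate ER dependence by an unknown amount.

First, I will stain Sec22b together with IRAP and with syntaxin 6, which tells me whether more than IRAP is missing. I will include GM130 for the Golgi, LAMP1 as a stable control and, if there is room, EEA1 for selectivity.

Next, I need unsaturated confocal stacks of at least ten planes, with settings matched between groups. Uneven knockdown gives me a dose series, so I will plot each marker's mean intensity against Sec22b per cell. Depletion should give strong positive correlations for IRAP and syntaxin 6, a weak one for EEA1 and a negative one for GM130.

Syntaxin 6 also sits in the trans-Golgi network. On sum projections, I will divide integrated density by area outside and inside the Golgi, then compare outside-to-inside ratios to separate redistribution from overall loss.

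If the endosomes are depleted, I will pulse with ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and measure LAMP1, Rab7 and remaining ovalbumin on isolated phagosomes by flow cytometry. Earlier marker arrival and faster antigen loss would resemble IRAP deficiency. Phagosomal calnexin will report ER delivery separately, ideally alongside IRAP-knockout cells. An inhibitor cannot replace those, since it lowers presentation without detectably altering maturation.

The evidence for endosome loss comes from one unrescued hairpin with reported off-target effects, and that loss is not proven to cause the presentation defect. I will check whether resistant Sec22b restores both endosomes and presentation.

If both markers hold steady, this concern recedes. If they fall, I will tell the modeler that the drop cannot isolate ER dependence.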